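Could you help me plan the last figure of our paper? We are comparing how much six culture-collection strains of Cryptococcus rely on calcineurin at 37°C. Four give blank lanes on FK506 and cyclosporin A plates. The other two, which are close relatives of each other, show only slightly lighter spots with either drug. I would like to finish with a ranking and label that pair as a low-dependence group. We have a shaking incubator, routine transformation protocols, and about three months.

Ranking these plates as they stand would probably put your pair too low. Their growth may come from calcineurin that neither drug reached. Although the compounds bind different proteins, FKBP12 and cyclophilin A, both can underperform in one background, and blank lanes elsewhere cannot exclude that. Plan on deletion being more damaging.

Spend the first two months obtaining two independent catalytic-subunit deletions per strain. Include both tolerant strains, because shared drug tolerance does not establish shared dependence. Where possible, put the gene back at its original locus, as ectopic rescue can be incomplete.

Next, plate fivefold dilutions of every parent and mutant on vehicle, 1 µg/mL FK506, and 100 µg/mL cyclosporin A. Photograph them after 48 hours at 24°C and 37°C.

Build the ranking from the vehicle plates. A mutant that falls n spots short of its parent is reduced roughly 5^n-fold, less whatever defect it already shows at 24°C. Use the drug plates to judge the inhibitors. A treated parent that outgrows its untreated mutant was probably only partly inhibited, whereas extra damage to a treated mutant suggests other targets, most notably for FK506.

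Then line up the mutants from all six backgrounds, since real differences can accompany poor inhibition. Return the 37°C plates to 24°C for a further 48 hours and use regrowth to tell stalled cells from dead ones.

Reserve the final week for shaken liquid curves, in triplicate, at both temperatures, for up to 96 hours. The pair's mutants might keep some growth on agar yet fail as badly as the others in flasks. Use the low-dependence label only if their advantage holds in both formats, and otherwise report each separately.

This expectation rests on little direct evidence, so I cannot predict the size of the gap. Avoid attributing it to uptake, efflux, or partner levels without measuring them.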